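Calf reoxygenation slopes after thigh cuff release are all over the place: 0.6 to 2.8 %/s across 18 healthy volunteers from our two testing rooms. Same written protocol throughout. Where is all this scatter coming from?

My first suspect is calf fat thickness, which dilutes the muscle signal and flattens slopes. First, though, plot slope by room. If they separate, compare devices, averaging settings, temperature and cuff deflation, since a hand valve releases much more slowly than a rapid deflator. Different oximeter models can agree at rest yet give very different slopes, so if yours differ, try both on the same calf before pooling.

If the rooms overlap, plot slope against ultrasound fat thickness and end-occlusion StO2, because deeper desaturation gives steeper recovery. Steadily rising total haemoglobin during inflation suggests incomplete occlusion, which needs a wider cuff or more pressure. Refit every trace over the same first ten seconds after release.

Then test four volunteers twice in each room, matching probe site and leg position. If each person repeats well, the spread is real, which is plausible in healthy people, and you can adjust for fat thickness.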